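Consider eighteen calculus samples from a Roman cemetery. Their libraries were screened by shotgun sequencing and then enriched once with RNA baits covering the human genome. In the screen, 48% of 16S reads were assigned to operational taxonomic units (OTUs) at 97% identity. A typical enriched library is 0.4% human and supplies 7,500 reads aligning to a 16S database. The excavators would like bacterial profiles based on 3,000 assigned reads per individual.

An apparent 16S read is worth less after capture, since its chance of OTU assignment can fall by about half. The overall 16S proportion gives no warning, and neither does the small human fraction. Even lengthening of the human fragments does not predict better assignment. The mechanism has not been established.

Forecast the yield as N × p × r, multiplying the captured 16S count by the shotgun assignment rate and by the fraction of that rate retained. For calculus, begin with r = 0.5. Here, 7,500 × 0.48 × 0.5 gives 1,800 reads, although the uncorrected figure of 3,600 would have suggested a comfortable margin. Reaching the target takes about 12,500 16S reads. Examine duplication before buying them, as it can climb steeply with enrichment.

The starting factor has a narrow evidence base and is untested for mitochondrial or SNP capture. Calibrate it by analyzing several libraries identically before and after enrichment, then rarefy each pair to a common assigned count. Expect similar phylum proportions despite the smaller yield. Genera, diversity measures and functional profiles each require their own validation.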